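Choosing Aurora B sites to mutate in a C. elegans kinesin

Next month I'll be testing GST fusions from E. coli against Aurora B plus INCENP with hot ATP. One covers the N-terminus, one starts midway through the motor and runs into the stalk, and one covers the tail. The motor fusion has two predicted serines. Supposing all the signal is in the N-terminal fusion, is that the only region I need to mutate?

No. With Aurora B, a worm kinesin fragment starting inside the motor can be negative while a shorter piece labels well. That rests on one pair, so test yours.

Make a smaller fusion retaining both serines and run it beside the original, equally loaded, with a known substrate and kinase-dead, GST-only and no-substrate controls. A bright N-terminus doesn't make motor serines unimportant.

If both fusions stay blank in a working assay, give the region lower priority without discarding it. If the smaller one labels, map the residue and pursue it as a candidate, pending evidence in native kinesin.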